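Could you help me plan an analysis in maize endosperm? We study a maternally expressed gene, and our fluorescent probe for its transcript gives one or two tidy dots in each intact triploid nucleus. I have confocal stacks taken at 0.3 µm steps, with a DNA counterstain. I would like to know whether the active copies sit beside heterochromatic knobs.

First establish that those dots sit at the gene. Transcripts can collect elsewhere in a nucleus, so a dot beside a knob could come from a distant locus. The evidence for such displacement is narrow, and you will need to test your own transcript in endosperm.

1. Hybridize a biotinylated probe to RNA in undenatured, structurally preserved nuclei, alongside an RNase control. Develop with tyramide so the label withstands denaturation.
2. Permeabilize again, denature, and detect the locus by DNA FISH in another colour.
3. In nuclei showing all three copies, measure the 3D distance from each dot's centre to the nearest locus centre.
4. Choose a cutoff suited to your resolution, here roughly 1 µm, and check it with a transcript known to remain at its gene.
5. Report the distances and the fraction within the cutoff, keeping one-dot and two-dot nuclei separate.

If dots consistently adjoin loci, measure from those DNA signals to the knobs. If many do not, this transcript cannot identify the active copies. Your present stacks support only RNA-to-knob distances.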